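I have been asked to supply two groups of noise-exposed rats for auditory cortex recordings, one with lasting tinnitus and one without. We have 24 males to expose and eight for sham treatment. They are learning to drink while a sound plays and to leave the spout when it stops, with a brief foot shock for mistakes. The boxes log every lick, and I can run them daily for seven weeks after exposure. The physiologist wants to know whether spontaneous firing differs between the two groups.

The usual approach is to switch off the shock after exposure and flag rats that lick above baseline in silence, but unpunished suppression fades even in shams. I would fill the tinnitus group with unaffected animals and dilute any firing difference. Although I worry about teaching rats to treat tinnitus as silence, tinnitus-like licking can survive mild, intermittent, capped punishment. Above all, then, I must keep each rat's schedule and current unchanged after exposure, shams included.

I will randomly mix about 200 sound and 50 silent trials of eight seconds each, using five frequency bands. Every third lick in sound earns a reward, and silence earns nothing. Each rat gets the lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA, never in the first two seconds of silence. From final training onward, I will shock at most half of silent licks, capped at two shocks per preceding band and ten per session.

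My score is silent licks divided by silent trials, separately for each preceding band. I will drop lick-free runs that begin with a sound trial, since an idle rat looks suppressed. The upper limit of four stable baseline sessions sets the cutoff, about one lick per trial. Nearly all exposed rats will look positive early, and some will remit and relapse, so my tinnitus group must consistently exceed it in at least one band through weeks five to seven.

Before handing over the animals, I need shams within the cutoff, unchanged licking in sound, and similar hearing thresholds in both exposed groups. I will also test negatives three hours after salicylate (350 mg/kg intraperitoneally), with a saline control. Silent licking should rise and then recover within five days, and recordings must wait for that.

I will label the groups as tinnitus-like or negative, because the percept has not been independently verified and some recovery could be relearning. The evidence covers males exposed bilaterally while awake, so another exposure could change my group sizes.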